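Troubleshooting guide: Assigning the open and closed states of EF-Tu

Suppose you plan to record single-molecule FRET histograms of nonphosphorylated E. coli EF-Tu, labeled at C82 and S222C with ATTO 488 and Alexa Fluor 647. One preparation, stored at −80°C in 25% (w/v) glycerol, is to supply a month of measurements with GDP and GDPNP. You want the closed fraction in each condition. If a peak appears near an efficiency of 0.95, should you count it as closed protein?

Do not assign that peak until you have measured never-frozen protein. High FRET means that the dyes are close together, so the closed state is a tempting explanation. However, freezing and thawing this labeled protein can unpredictably add a population at about 0.9 to 1, even after flash-freezing in glycerol. The evidence is anecdotal and the cause is unknown, including any part played by storage time or glycerol.

1. Label fresh protein and measure it without freezing it. Make this your default, since it helps whether freezing, storage or glycerol is responsible.

2. Incubate 0.5 to 1 μM protein with 10 mM GDP for two hours at 37°C, then dilute to 50 to 100 pM in 1 mM GDP. Measuring immediately seems, from informal experience, to raise the closed-to-open ratio. The incubation is long enough when extending it no longer changes that ratio. This is a separate issue, so thawed samples still need checking.

3. Confirm that the fresh histogram is reproducibly dominated by the open state, with no distinct population above about 0.9. GDP is the useful condition because GDPNP really does tip the protein toward closing.

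4. Prepare each thawed aliquot with GDP in the same way, and compare its histogram with the fresh reference. One good aliquot does not vouch for the next.

5. If labeling for every session is too costly, test your storage. Compare the fraction above about 0.9 in several thawed aliquots and in unfrozen portions of the same age, with and without glycerol. If it rises only after thawing, avoid freezing. If it also rises without freezing, shorten storage, or change the buffer if only the glycerol portions are affected. Keep frozen backups if they repeatedly match fresh protein.

Use an aliquot only when its GDP histogram matches the reference. If its high-FRET fraction has risen, label fresh protein and take the closed fraction from that.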